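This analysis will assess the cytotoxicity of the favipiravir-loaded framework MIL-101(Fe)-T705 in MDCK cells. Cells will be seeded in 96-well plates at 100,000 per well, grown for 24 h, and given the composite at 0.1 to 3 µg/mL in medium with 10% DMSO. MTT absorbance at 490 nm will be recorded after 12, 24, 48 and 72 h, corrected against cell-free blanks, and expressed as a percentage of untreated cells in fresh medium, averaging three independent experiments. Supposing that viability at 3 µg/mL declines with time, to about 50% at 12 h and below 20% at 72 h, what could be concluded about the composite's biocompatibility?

My first thought is to ask what separates the treated wells from the reference wells. They receive the composite, but they also receive 10% DMSO, while the reference cells get fresh medium alone. Cultured cells usually tolerate roughly 0.1 to 0.5% DMSO, and sometimes 1%. At 10%, about 1.4 M, it imposes a large osmotic load, disrupts membranes and kills cells during prolonged exposure at 37 °C. To explain these results, it would have to halve the MTT signal in 12 hours and remove most of it by 72 hours, which is entirely plausible. Cell-free blanks cannot correct for that.

Could the composite be responsible too? It could contribute, but 3 µg/mL is a low dose for an iron framework. Even if it were entirely favipiravir, that would be only about 19 µM, well below concentrations normally toxic to MDCK cells. If all doses contain 10% DMSO, I would expect a similar decline even at 0.1 µg/mL. If the solvent is diluted along with the composite, it could produce a convincing but false dose response.

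I also wonder about seeding 100,000 cells per well, since they will be confluent early and may exhaust their medium. That could blur the later readings, but it affects the controls too and is unlikely to explain a 50% loss at 12 hours.

I would conclude nothing about the composite's biocompatibility from this result, because the decline is most likely DMSO toxicity. I would repeat the assay with the composite dispersed in medium or at no more than about 0.5% DMSO, keep the solvent constant across doses, and normalise to matched vehicle wells at each time. I would also seed roughly 10,000 cells per well and include the empty framework and free favipiravir. Adding only a 10% vehicle control would leave too few healthy cells for a meaningful test.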